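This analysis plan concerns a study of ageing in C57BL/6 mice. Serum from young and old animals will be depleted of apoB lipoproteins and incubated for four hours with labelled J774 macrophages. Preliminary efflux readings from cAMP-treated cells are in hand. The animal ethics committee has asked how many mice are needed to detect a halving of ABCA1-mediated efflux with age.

Most efflux to apoB-depleted mouse serum bypasses ABCA1. We therefore expect that route to account for about 1 percentage point (range 0-2) of a 10-12% total, making a halving about 0.5 points. Borrowing a share of one third from experience with human serum would put the target near 2 points and could leave the study badly underpowered.

The existing readings cannot supply the variance we need. We will first assay pilot sera with and without cAMP, at least in triplicate. After subtracting each condition's serum-free blank, we will define each animal's outcome as treated minus untreated percent efflux, including values below zero. Lipid-free apoA-I will verify induction.

For 80% power at a two-sided 5% level, each group needs approximately 16 × SD² / d² mice. Here SD is the standard deviation of that outcome across animals, and d is 0.5 points. Overestimating d fourfold would make the calculated groups sixteen times too small.

Support for the 1-point expectation is thin, so the pilot will also be used to revise d. The final report will give both totals beside the difference.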